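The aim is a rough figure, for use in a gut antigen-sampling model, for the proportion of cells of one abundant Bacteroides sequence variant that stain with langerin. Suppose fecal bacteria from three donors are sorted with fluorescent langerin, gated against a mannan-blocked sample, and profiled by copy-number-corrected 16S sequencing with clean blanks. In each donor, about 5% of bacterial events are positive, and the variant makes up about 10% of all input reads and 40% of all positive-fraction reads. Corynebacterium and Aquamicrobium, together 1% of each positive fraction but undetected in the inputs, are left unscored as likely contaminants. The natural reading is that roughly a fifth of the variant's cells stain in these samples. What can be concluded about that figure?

Your arithmetic follows if reads track cells. The positive fraction is 5% of the population and the variant is 40% of that, so stained variant cells make up 2% of all bacteria. Dividing by the variant's 10% share gives 20%.

The two unscored genera barely affect this. Whether they came in with the langerin or sheath fluid, or are real binders too rare to detect in the input, removing their 1% only moves 40% to about 40.4%. Nor is contamination a plausible source of the variant's signal, given its abundance and your clean blanks. Copy number is corrected, and the variant's extraction and amplification efficiency enters both read shares, so that bias should partly cancel, which is reasonable for a rough figure.

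Mannan does more than block langerin, since some Bacteroides bind and consume it. However, it is only in the tube used to set the gate, so it cannot have enriched the variant in the sample you sequenced. It does define staining as binding above the blocked background, so weakly binding cells go uncounted.

Langerin also does more than label. Its extracellular region normally forms trimers, which could bridge bacteria, and the sorter would count a clump once while sequencing counts every member. How much clumping would matter? If a tenth of positive events were pairs of similar composition, the estimate would rise only to about 22%. If positive events averaged two cells while negatives stayed single, they would hold about 9.5% of all cells, and the estimate would approach 38%, although some of those cells could be unstained passengers. It therefore takes extensive clumping to spoil a rough figure. Nothing you describe points to that, but agreement among donors cannot exclude it, because all three were stained with the same lectin.

I would use roughly a fifth as the proportion of this variant's cells that stain in these three fecal samples under your conditions. The one precaution is to confirm, if you haven't already, that positive events are mostly single cells, for which a brief look at the sorted material under a microscope is enough.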